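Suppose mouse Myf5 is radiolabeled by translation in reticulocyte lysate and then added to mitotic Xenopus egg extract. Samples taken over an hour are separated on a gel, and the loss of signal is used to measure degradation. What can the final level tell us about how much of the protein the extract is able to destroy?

The degraded fraction is D = 1 − S(60)/S(0), where S sums all Myf5 bands at the given minute. In this extract, Myf5 is either destroyed or survives, notably in a stable, hyperphosphorylated form. Untreated translation reaches that form sooner than phosphatase-treated translation, probably because it already carries phosphates, and gives a smaller D. One preparation therefore cannot define the extract's capacity.

Split a translation into untreated, phosphatase-bead and plain-bead portions, desalt them, and assay them together. D(plain) − D(untreated) measures handling, while D(phosphatase) − D(plain) measures the enzyme's effect. Confirm differences by repeating, and report treated and untreated values.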